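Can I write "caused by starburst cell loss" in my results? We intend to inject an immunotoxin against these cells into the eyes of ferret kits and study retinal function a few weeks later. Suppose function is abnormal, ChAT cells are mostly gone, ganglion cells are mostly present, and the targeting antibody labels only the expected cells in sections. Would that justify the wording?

A cell count reveals losses only in the classes you stain, and yours leaves out horizontal cells. In the central retina of ferrets injected on postnatal days 9 and 10, the VAChT immunotoxin depletes them as severely as starburst cells and thins the tissue. Roughly three quarters of ganglion cells remain and the antibody stains selectively, so a retina with that damage would pass all your checks.

Stain treated and saline-injected sections for ChAT, Brn3a and recoverin, and above all for calbindin (1:1,000) and calretinin (1:500). Count across the whole depth at matched eccentricity and measure thickness. You can distinguish horizontal cells from other labeled neurons because they sit at the outer border of the inner nuclear layer.

The quickest start is calbindin on spare sections. With that injection schedule, expect a large deficit, and confirm it with calretinin. Counts won't say which missing class matters functionally. For that, the first thing to try is an independent, more selective manipulation.

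For this paper, write "caused by immunotoxin treatment" and list every depleted class alongside the result.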